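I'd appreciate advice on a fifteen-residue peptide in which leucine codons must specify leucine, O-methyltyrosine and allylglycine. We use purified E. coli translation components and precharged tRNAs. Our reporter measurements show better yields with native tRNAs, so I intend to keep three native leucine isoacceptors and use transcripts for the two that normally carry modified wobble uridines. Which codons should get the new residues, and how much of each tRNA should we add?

Make all five as transcripts before choosing codons. Your three natives would defend their own codons well, but could also overrun those of the weaker transcripts, so extra yield may include wrong peptide. Switch to hyperaccurate S12 ribosomes as well. They won't fix the hybrid alone, because they discriminate against wobble-position G:A while still permitting C:A (anticodon base first).

Next, map ownership. Load the five separately with distinct leucine isotopologues, and establish equal charged levels by derivatizing the pool, treating it with nuclease P1 and taking a mass spectrum. Incubate six reporters, one per codon, with about 5 µM of each tRNA for 30 minutes at 37 °C, withholding leucine and its synthetase. Correct natural isotope overlap between products within four daltons, then express each intensity as a fraction of their total. Pick three codons with different clear winners, scrutinizing both A-ending ones.

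Your analogues can shift that balance, so confirm the full peptide's mass. Begin at 10–15 µM per tRNA and raise any loser toward 30 µM. Budget for roughly a quarter of canonical yield.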